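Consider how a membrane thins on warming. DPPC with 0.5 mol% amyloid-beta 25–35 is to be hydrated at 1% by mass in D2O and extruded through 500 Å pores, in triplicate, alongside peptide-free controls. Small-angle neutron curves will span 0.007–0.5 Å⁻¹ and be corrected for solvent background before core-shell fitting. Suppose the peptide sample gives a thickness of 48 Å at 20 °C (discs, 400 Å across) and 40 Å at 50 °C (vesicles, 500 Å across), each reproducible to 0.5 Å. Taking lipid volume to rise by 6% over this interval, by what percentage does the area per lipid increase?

Neutrons here respond mainly to the contrast between hydrogen-rich lipid and D2O. The first concern is that switching from a disc model to a vesicle model could manufacture a thickness change. However, overall shape mainly affects low scattering vectors, while thickness governs the fall-off and minimum around 0.1–0.2 Å⁻¹, well within the measured range. Both particles are much wider than they are thick, so both scatter there approximately as flat sheets. Disc rims and headgroup hydration might bias a consistently defined thickness by roughly 1–2 Å, well short of 8 Å. Without real thinning, the minimum would barely move.

The peptide could also contribute signal, but it occupies only about 0.6% of the membrane volume, which is negligible here. Moreover, DPPC melts near 41 °C, and thinning of this size is expected on passing from gel to fluid, so the peptide-free controls should behave similarly in thickness.

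Area per lipid is twice the lipid volume divided by bilayer thickness, so the area ratio is 1.06 × 48/40 = 1.272. The area per lipid increases by about 27%, with roughly 2 percentage points of uncertainty from the stated reproducibility and a few more possible from modelling.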